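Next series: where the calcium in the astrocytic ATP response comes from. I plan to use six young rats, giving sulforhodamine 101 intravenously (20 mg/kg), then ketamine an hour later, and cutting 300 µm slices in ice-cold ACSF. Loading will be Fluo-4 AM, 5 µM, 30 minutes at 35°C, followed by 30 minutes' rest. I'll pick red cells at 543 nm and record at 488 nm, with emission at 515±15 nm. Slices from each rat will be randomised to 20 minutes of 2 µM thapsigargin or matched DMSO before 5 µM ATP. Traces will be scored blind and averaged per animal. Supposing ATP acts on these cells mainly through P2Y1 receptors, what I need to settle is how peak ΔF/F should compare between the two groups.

Peak ΔF/F should be much lower after thapsigargin. P2Y1 signals through Gq, phospholipase C and IP3 to release calcium from the endoplasmic reticulum. Twenty minutes of SERCA inhibition at 2 µM should largely drain that store, leaving ATP little to release.

Could the sulforhodamine in these cells spoil the comparison? It would have to flatten the control response or swamp the Fluo-4 signal. It emits at around 605 nm, well outside my 500–530 nm window, and is poorly excited at 488 nm. It can increase neuronal excitability at high local concentrations, but intravenous delivery exposes the brain to relatively little, and labelled astrocytes still give calcium responses. Both groups also come from the same rats, so any modest effect on amplitude is shared and could not create or hide a near-complete block.

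The prediction holds. DMSO slices should show a clear, prompt calcium transient, while thapsigargin slices should give a small or absent peak above their pre-ATP baseline, identifying the endoplasmic reticulum as the main source.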